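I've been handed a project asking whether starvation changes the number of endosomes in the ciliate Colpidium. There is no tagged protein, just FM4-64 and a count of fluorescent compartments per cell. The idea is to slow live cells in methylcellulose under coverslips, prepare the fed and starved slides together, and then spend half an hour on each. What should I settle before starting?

The second slide would always be half an hour older, and that bothers me. In cadmium-induced Tetrahymena expressing GFP-Rabs, live mounting in polymer can bring on apparent multivesicular phagosomes that gather FM4-64. Qualitative evidence says more cells have them as the mount ages. I don't know that Colpidium in methylcellulose does this, but if so, I could count them as endosomes and credit the difference to starvation.

I'll make each slide just before use, note its age and look over the dye images before counting. For each condition, I'll also keep half the labeled cells swimming, then score 30–50 cells apiece on old and fresh mounts at about 10, 30 and 60 minutes.

Rare structures would mean ordinary sampling is fine. If they're equally common on both mounts, I'll examine unlabeled and polymer-free cells before judging them. Picking cells with few or none is possible, but its benefit is unproven and it might hide a real starvation response. If they build up only on old mounts, I'll try swapping slides sooner first.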